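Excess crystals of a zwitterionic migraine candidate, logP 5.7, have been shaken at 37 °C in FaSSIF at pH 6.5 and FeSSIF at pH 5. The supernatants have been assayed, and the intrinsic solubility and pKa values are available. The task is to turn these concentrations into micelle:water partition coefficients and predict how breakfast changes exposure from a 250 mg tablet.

At saturation, water holds neutral drug at S0 and ionized drug at Si, which follows from pH and pKa. Micelles take up each form in proportion to its aqueous concentration and to the ratio of bile salt molarity B to water molarity W, 55.6 M. Calling the proportionality constants Kn and Ki and summing gives:

S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W)

Hence (S − S0 − Si)W/B = S0·Kn + Si·Ki, and two media with sufficiently different ionization determine both constants.

Composition appears nowhere, so the constants inherit the recipe. Standard recipes lack oleic acid, which can roughly halve fasted solubility and move fed solubility either way with pH. Their constants may therefore overpredict fasted exposure and underpredict the food effect.

It follows that each recipe needs its own fit. Measure a matched pair containing oleic acid and cholesterol, at 0.53 and 0.027 mg/mL fasted and 6.5 and 0.72 mg/mL fed, and solve it separately. Test both fits against fed measurements at pH 6.5 and 7, then simulate both prandial states with each. The algebra cannot predict the shift's direction, and experience is limited, so prefer the supplemented set only provisionally and check fasted clinical exposure.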